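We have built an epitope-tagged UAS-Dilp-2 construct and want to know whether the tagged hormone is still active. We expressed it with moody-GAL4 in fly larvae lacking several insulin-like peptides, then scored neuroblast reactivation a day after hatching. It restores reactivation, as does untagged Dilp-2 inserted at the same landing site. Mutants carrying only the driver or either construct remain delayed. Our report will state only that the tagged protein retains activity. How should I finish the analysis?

Analyze this as an ordinary rescue experiment. Count reactivated neuroblasts blind to genotype, treat each larva as one replicate, and include larvae from independent crosses. Compare the tagged construct with the driver-only and construct-only mutants, show the untagged rescue alongside it, and report the differences with confidence intervals.

The exact reach of moody-GAL4 matters when someone assigns a phenotype to subperineurial glia. In brains of this age it also labels a sizable share of neuropil glia, so such a claim calls for counting the labeled cells of each subtype. Your claim concerns only the protein. The driver serves to supply it, and the rescue demonstrates activity whichever cells secrete it. You therefore have no need for a reporter cross or a narrower driver.

Go ahead and write, "Tagged Dilp-2 retains activity, since its expression with moody-GAL4 restores neuroblast reactivation in mutants." As with any overexpression rescue, stop short of claiming that the two forms are equally potent.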